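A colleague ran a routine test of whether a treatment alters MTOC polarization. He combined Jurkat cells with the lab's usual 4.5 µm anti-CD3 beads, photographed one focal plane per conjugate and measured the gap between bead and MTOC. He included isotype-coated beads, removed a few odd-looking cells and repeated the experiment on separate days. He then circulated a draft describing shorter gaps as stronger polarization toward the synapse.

The draft's interpretation needs evidence that the beads stayed outside. Jurkat cells can internalize them efficiently, leaving a bead near the MTOC with no surface synapse. Removing conspicuous cases is inadequate because one plane can hide others. Isotype beads may be taken up less, and repetition reproduces the same bias.

I recommend repeating the comparison on a flat surface. He should label cells with mouse anti-CD3 on ice, give them 15 minutes at 37°C on glass coated with anti-mouse IgG, then fix and stain with phalloidin and rabbit anti-tubulin. In stacks covering at least 70 unselected cells per condition, he should count MTOCs that are both centered and at the glass. He should also include a non-activating adhesive control and normalize MTOC height to cell height.

How much uptake distorts bead scores is unknown. He can measure its frequency with membrane-stained z-stacks and, if it proves rare, retain the confirmed surface contacts. Until then, the draft should claim only proximity and acknowledge engulfment as an alternative.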